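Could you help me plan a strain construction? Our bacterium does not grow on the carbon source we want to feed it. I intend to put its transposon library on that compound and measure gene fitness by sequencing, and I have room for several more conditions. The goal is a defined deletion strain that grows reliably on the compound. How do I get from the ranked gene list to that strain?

Test the top deletion first, and keep a second regulator ready to delete alongside it. Enrichment is relative, so a feeble grower can score hugely in a stalled pool, and single insertions do not test pairs.

Use your spare conditions for related substrates and a control carbon source. List even the weakly positive regulators on your target. Fitness above 1 with a t-score above 4 on at least one test substrate is a workable filter.

Grow the top hit's in-frame deletion beside the wild type, in replicate, on the target alone. If it struggles, a reasonable partner is a listed regulator strongly enriched on a related substrate but not the control, with catabolic genes nearby. Add that deletion even if it does nothing by itself. Such a pair gives robust glutarate growth in a Ralstonia strain, though how widely this holds is unknown.

Compare lag, rate and final density for the double, both singles and the wild type, including on related substrates. Keep a single if it suffices, or else the double if it grows well. If the double also fails, retest clones from the enriched pool.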